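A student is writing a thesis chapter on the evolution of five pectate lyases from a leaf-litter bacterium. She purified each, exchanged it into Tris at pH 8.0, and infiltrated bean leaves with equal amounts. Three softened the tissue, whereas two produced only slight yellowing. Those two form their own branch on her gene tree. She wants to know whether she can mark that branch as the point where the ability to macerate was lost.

Question 1. Do her scores establish an evolutionary loss?

They do not, because the branch could instead have acquired a different pH preference. Members of one family can range from acidic to alkaline optima, and a capable acidic enzyme may barely mark a leaf at pH 8.0.

Question 2. What should she do before annotating the tree?

She should profile all five on polygalacturonate with calcium, reading the rise in absorbance at 235 nm in overlapping buffers from roughly pH 3.8 to 10. Each is then dialyzed into a phosphate-free buffer at its own peak and rechecked for activity. She should infiltrate at one concentration between 0.3 and 0.5 mg/mL, with calcium matched, beside each enzyme's final dialysate and an inactivated sample. These controls separate catalytic softening from other injury.

Question 3. How should she interpret the repeat?

If the two now macerate while their controls stay firm, the ability was never lost. If they remain active in the tube but soften nothing over a week, loss becomes more plausible. Little direct work exists on this effect in leaves, so she should repeat the pH 8.0 treatment in parallel.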